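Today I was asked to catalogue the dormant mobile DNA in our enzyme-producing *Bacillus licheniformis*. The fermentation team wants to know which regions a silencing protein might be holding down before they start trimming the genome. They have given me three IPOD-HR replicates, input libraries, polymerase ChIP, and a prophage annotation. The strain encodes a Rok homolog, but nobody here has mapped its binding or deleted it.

My first decision matters most: I cannot assume that bound means high. The score reflects recovery at the phenol-chloroform interphase. H-NS domains are enriched there in *E. coli*, but Rok domains in *B. subtilis* are depleted, as are many AT-rich H-NS regions in *Vibrio cholerae*. A search for peaks could give me a believable catalogue that omits most Rok territory. I will search in both directions.

I will start with conventional settings, making 256 bp and 512 bp smoothed versions of the robust z-scores. The cutoff is the 90th percentile of the 256 bp version, or the 75th for a permissive list. Any stretch of at least 1,024 bp whose median in the 512 bp version beats that cutoff becomes a seed. It grows while its median stays above the cutoff, and it stops at a zero crossing. Then I will multiply everything by −1, work out new cutoffs, and repeat into a second file.

Some troughs could be false. Polymerase subtraction can push heavily transcribed genes below zero, so each negative call must already be depleted relative to input before that correction. Calls of either sign need little polymerase, agreement across replicates, and enough uniquely mapped input. I will mark poorly mapped phage repeats as missing.

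Only then will I ask which class looks like Rok's. With no composition filter applied, I will compare each against the rest of the genome for AT content and mobile elements, permuting positions while keeping domain lengths. I suspect the negative class, but a relative's sign does not settle mine, so the team gets both as candidates.

I will also request a *rok* deletion. Within each wild-type boundary I would look for more polymerase and more transcript, accepting that only some domains may respond. If Rok causes depletion, its removal should lift those scores.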